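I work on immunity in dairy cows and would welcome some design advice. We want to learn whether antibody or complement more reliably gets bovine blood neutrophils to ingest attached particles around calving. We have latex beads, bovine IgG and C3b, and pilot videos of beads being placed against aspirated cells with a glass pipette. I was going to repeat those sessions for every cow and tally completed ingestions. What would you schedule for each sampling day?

Schedule a suspension assay, and save the videos for describing how ingestion unfolds. Human neutrophils readily take either coating from a pipette, yet leave many C3b beads outside when mixing freely. Your tallies could thus suggest a false tie. Whether cattle behave likewise needs checking, which this plan allows.

Beforehand, couple an Atto647 oligonucleotide covalently to the beads. Prepare unopsonized and density-matched opsonized batches, titrated so uptake is not saturated.

On the day, shake each cow's cells with about ten beads apiece, serum-free, starting with 10–25 minutes at 37°C. Cool on ice and halve the samples. Treat them for ten cold minutes with either buffer or 1 µM complementary strand bearing BlackBerry Quencher, then fix. Only ingested beads escape quenching.

On a cytometer, obtain background-corrected means across all neutrophils, Q with quencher and U without. Counting positive cells would overlook surface beads on cells that also ate one. Calculate the ingested share as (Q/U − r)/(1 − r), where r is the quenched-to-unquenched ratio of free beads. Compare coatings within each cow, and inspect bead location confocally.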